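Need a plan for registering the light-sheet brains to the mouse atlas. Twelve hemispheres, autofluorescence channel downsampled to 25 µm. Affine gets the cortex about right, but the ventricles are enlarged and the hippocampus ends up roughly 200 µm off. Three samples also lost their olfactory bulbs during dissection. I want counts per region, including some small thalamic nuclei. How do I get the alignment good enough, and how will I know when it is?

Add a nonlinear step after the affine, which cannot correct enlarged ventricles. I'd use ANTs SyN with mutual information against a hemisected, light-sheet-derived template with Allen labels. Brainreg is an easier alternative if you prefer less tuning.

For the three damaged samples, mask the bulbs out of the template and record them as missing. If the hippocampus stays off, add ventricle masks as a second registration channel, or correct it with BigWarp landmarks.

Validate each hemisphere on 15 to 20 landmarks not used for fitting, including the dentate gyrus, habenula and fasciculus retroflexus. Aim for errors below about 75 µm, and check that the Jacobian stays positive. Then shift the thalamic boundaries by your measured error and recount. Wherever that changes your conclusion, merge neighbouring nuclei across all samples.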